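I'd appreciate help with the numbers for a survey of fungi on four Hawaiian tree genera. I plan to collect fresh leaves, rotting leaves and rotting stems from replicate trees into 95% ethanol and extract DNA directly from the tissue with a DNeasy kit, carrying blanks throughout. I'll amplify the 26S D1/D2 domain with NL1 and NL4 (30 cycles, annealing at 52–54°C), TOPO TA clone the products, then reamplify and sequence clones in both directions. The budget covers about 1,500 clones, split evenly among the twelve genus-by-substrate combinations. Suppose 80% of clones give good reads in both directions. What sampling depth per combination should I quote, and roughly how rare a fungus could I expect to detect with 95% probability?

Quote about 100 good sequences per combination, but do not call them 100 fungal sequences. The corresponding detection limit of about 3% applies only if nearly all are fungal, which is unlikely for your fresh leaves.

The arithmetic is 1,500 ÷ 12 × 0.8 = 100. With n fungal sequences, you have a 95% chance of seeing a taxon at least once if its share of fungal amplicons is 1 − 0.05^(1/n), or roughly 3/n for large n.

What concerns me is how much of each library will be host. NL1 and NL4 bind conserved sites and can amplify plant 26S as well, and annealing at 52–54°C offers little discrimination. Plant DNA will usually far outweigh fungal DNA in fresh leaves, so it could take up most of those clones. Rotting material should fare better, although it may contribute other eukaryotes. For illustration, 50 fungal sequences give a limit of about 6%, and 10 give about 26%. Because the loss differs by substrate, it would also make fresh leaves look poorer in fungi.

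Before committing the budget, sequence roughly 20 clones per substrate, covering all four genera. If host sequences are common, switch to a fungus-selective forward primer, such as ITS1F paired with NL4, or use a host-blocking oligonucleotide. Then quote depth and detection limits from the fungal sequences actually recovered, and compare substrates at equal fungal depth.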